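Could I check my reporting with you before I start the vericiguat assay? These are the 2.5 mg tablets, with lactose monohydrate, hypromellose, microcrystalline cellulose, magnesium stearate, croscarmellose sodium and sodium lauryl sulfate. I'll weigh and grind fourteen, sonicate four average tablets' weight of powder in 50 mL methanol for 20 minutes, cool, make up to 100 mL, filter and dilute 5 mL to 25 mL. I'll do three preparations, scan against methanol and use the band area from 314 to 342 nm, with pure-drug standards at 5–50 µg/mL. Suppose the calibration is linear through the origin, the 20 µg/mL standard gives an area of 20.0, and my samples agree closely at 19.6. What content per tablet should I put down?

Put down 2.45 mg per tablet, which is 98.0% of label claim. With a line through the origin, an area of 19.6 corresponds to 19.6 µg/mL. Undoing the fivefold dilution gives 98 µg/mL, so the 100 mL flask holds 9.8 mg, and that came from four tablets' worth of powder.

Your standards are pure drug, so could anything else in the tablet be adding to the area? It would need to get through the filter and absorb between 314 and 342 nm. The cellulose and croscarmellose stay behind, along with much of the stearate. Some lactose, hypromellose and lauryl sulfate will dissolve, but none has a chromophore in that region. Nor would I expect them to shift the drug's band, since they are dilute and a trace of surfactant won't form micelles in methanol. Pure-drug standards and a methanol blank are fine here.

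Report the 2.45 mg as the mean of your three preparations, with their relative standard deviation.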